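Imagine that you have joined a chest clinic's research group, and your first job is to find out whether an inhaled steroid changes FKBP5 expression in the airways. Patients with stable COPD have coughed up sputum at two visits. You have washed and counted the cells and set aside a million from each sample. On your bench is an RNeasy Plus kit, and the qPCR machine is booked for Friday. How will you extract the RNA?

Break the bacteria before you remove the DNA. Sputum bacteria probably survive ordinary lysis, so their DNA escapes the gDNA eliminator column and gets measured as RNA. Repeated DNase digestion clears it but degrades your transcripts. Instead, vortex the cells in RLT Plus for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin at 12,000 × g for 1 minute, put the supernatant through the eliminator, and purify without DNase. Evidence is limited, so confirm clearance by universal bacterial PCR on RNA that has not been reverse transcribed.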